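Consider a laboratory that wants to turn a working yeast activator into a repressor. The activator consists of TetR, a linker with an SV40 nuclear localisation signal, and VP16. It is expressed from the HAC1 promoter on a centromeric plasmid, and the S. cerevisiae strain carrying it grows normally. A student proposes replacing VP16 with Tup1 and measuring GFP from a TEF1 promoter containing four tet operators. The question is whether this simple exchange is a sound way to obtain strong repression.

Make the exchange as proposed. TetR–Tup1 expressed at this level can be expected to give normal colonies in two or three days and to reduce expression by around a hundredfold or more.

Exchanging domains causes trouble when a corepressor is attached directly to Zif268. Its nine-base site occurs by chance roughly 90 times in the yeast genome, and fusions to Tup1 or the Sin3 C-terminus can cripple growth although the matching activator is harmless. The probable cause is silencing of essential genes. The student's protein, however, binds through TetR, whose 19-base operator is not expected to occur by chance. There is no reason to change the scaffold or lower its expression.

The usual controls are sufficient. Transform the strain in which the repressor will be used, and take the operator-bearing promoter without repressor as the baseline. Examine fluorescence cell by cell, expecting a large dark population and a small brighter one that may have lost the plasmid. Finally, add 50 µM tetracycline and confirm that expression returns throughout the culture.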